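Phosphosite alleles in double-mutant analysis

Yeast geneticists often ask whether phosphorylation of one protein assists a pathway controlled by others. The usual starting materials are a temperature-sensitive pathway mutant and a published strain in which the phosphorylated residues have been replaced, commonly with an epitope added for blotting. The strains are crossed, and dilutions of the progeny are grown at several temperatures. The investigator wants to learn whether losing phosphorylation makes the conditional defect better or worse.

Double-mutant growth reflects the whole engineered protein, including any tag, and a tag can reverse the direction of an interaction. Thus net1-6cdk-TEV-9Myc reportedly aggravates cdc15-2 and dbf2-2, whereas untagged net1-6cdk suppresses both. A tagged wild-type control offers incomplete protection, because it cannot display an effect that needs the tag and the substitutions together.

The allele should therefore be rebuilt before crossing. Amplify the mutated region without the tag, insert a counterselectable cassette at the native locus of a wild-type strain, and replace the cassette with the fragment. Use a diploid if disruption impairs growth. Sequence the entire gene to confirm every substitution and the native stop codon, and verify that the allele retains its known defect. Then cross, germinate at 23°C, and spot tenfold dilutions of several double mutants beside single-mutant siblings, both below and above the conditional mutant's growth limit.

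The evidence for reversal concerns one allele and is partly unpublished. To test another case, compare wild-type and mutant alleles, each with and without the tag.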